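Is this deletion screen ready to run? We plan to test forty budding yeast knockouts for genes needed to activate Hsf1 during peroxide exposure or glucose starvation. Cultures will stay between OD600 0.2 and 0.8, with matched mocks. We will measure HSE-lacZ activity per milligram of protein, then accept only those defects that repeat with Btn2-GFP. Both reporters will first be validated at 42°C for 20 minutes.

Best answer: People will ask about slow mutants yielding less material, but normalizing to protein covers that. I would look at the mismatch between what you validate with and what you screen with. Two readouts can track each other under one stimulus and part company under another, probably because each stimulus has its own route to the regulator and its own preferred promoters.

A knockout can only lose a response that wild type shows. With these reporters, lacZ can respond to peroxide but poorly to starvation, while Btn2-GFP, like Hsp26-GFP, can respond to starvation but scarcely to peroxide. You could have no starvation signal to screen and no peroxide signal to confirm, and decide that none of your genes matters.

So it needs a pilot first, particularly as other labs' results are mixed. In wild type, try both reporter types against both stresses. Titrate peroxide, including 3 mM for 30 minutes, and follow 0.05% versus 2% glucose for several hours, expecting only slight induction. Build both types into each knockout background, but score each stress with whichever responds reproducibly in wild type, and drop the agreement rule. Check Hsf1 dependence by mutating the responding promoter's heat shock elements. When a knockout loses induction, use a second stress to show that the same reporter still functions.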